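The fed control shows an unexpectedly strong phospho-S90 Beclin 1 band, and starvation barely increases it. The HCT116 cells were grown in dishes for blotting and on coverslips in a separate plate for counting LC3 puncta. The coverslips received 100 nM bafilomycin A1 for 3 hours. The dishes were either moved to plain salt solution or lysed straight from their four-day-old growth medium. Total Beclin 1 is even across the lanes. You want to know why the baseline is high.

Check what the lysed cells were exposed to. When lysates come from cells given bafilomycin at 100 nM for 3 hours, the drug itself can produce a phospho-S90 band despite full nutrition. N-acetylcysteine can prevent that band, which suggests an oxidative cause, and starvation must then be judged from untreated samples.

In this case, the drug went only onto coverslips in another plate. It cannot have affected the blot, so follow the ordinary lead, which is that four-day-old medium may be depleted of nutrients.

1. Seed new dishes so that they remain subconfluent at harvest, and renew the medium the day before.

2. Give the control fresh complete medium when you move its partner into salt solution, and harvest both together with phosphatase inhibitors.

3. Normalize phospho-S90 to total Beclin 1, then divide the starved value by the fed value.

A fainter control band supports spent medium or crowding as the explanation. If the band persists, check antibody specificity with the S90A mutant.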